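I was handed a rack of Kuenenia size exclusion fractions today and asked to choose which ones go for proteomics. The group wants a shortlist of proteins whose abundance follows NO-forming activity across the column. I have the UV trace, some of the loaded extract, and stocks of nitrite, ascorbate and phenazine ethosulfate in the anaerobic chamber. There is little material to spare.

My shortlist depends on the activity profile, including its faint shoulders. NO probably inhibits the enzyme, so I want plenty of headspace and will seal 0.3 mL in each 20 mL vial.

My instinct is to shake them too. But shaking has been reported to cost activity in this assay, and I could lose those shoulders. What would it buy me anyway? Turnover is slow, and NO should diffuse from a millimeter of liquid in minutes. The vials will stand still.

Each gets 50 µL of fraction, with final concentrations of 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and, last, 0.5 mM nitrite. I'll keep them anoxic and dark at 30 °C, sample for two to four hours, and plot linear, blank-corrected rates against elution volume. The peak and its flanks go for proteomics, though co-elution only gives me candidates.

The shaking effect is thinly documented and unexplained. I can try spare extract both ways, with enzyme-free blanks for each, and only a clear improvement would change my plan.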